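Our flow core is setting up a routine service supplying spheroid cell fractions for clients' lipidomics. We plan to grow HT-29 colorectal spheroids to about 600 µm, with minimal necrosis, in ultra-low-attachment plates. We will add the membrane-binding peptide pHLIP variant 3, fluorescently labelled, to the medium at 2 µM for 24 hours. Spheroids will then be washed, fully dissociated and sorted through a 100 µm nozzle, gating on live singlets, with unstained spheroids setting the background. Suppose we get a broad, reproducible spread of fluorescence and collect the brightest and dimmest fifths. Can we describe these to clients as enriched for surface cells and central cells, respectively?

We are hoping that brightness reports distance from the medium, with outer cells meeting the peptide first and taking up the most. So let us draw that curve, falling from rim to centre, and ask whether anything else shapes it.

Dead cells and doublets could give spurious bright events, but minimal necrosis and the live-singlet gate largely deal with them. Unstained spheroids tell us whether the signal exceeds autofluorescence, and full dissociation keeps us from sampling only the easily released outer layers.

The harder problem is the peptide itself. A pHLIP binds loosely to membranes at neutral pH and inserts across the bilayer when its acidic residues are protonated. A 600 µm spheroid is large enough to accumulate acid in its interior, even without necrosis, while its surface sits in buffered medium. We therefore need a second curve, for insertion, which rises towards the centre. Over 24 hours a small peptide has considerable time to diffuse inward, weakening the access gradient we were relying on, and washing should preferentially remove the loosely bound material on the rim.

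When we combine the curves, the brightest cells could well be central, or lie in an intermediate shell where both supply and acidity are adequate. Endocytosis and loss of label during dissociation add further uncertainty, so we cannot simply swap the names either. A broad, reproducible spread would arise under any of these arrangements. And because hypoxia and acidity alter lipid metabolism, clients could get convincing differences assigned to the wrong location.

We should not describe these fractions as surface and central, because there is a substantial risk that the assignment is reversed. For the service, we should replace pHLIP with a short Hoechst 33342 pulse, whose labelling depends mainly on penetration, and confirm the outside-in gradient in cryosections before supplying fractions under those names.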